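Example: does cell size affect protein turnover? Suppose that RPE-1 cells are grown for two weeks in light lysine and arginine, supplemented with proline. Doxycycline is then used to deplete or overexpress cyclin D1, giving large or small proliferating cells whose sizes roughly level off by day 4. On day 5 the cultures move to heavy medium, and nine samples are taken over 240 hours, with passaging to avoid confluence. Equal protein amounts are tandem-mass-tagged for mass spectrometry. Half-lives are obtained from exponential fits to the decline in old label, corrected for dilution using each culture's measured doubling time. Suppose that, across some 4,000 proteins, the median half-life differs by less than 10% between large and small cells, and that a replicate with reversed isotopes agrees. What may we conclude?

Fitting only the loss of old label could mislead if protein content per cell were still changing, because doubling time would then misstate dilution. Here, however, sizes level off before labelling begins, and passaging maintains proliferation. Both populations are therefore near steady state, where the old fraction falls as the new fraction rises, and fitting either should give essentially the same half-lives. Each culture's own doubling time accounts for its growth rate, while the reversed replicate argues against an isotope artefact.

We may conclude that, over this size range, cell size has little effect on overall protein turnover in proliferating RPE-1 cells, although individual proteins may still differ.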